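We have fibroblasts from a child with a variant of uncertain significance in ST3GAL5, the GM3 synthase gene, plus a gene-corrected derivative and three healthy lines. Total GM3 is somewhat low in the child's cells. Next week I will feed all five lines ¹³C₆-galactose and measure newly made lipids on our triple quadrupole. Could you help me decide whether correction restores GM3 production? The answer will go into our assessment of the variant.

Most people would first cut the glucose to favor the tracer, then compare GM3 at M+6. Both choices could leave too little signal to recognize a rescue.

Keep your DMEM at 25 mM glucose and add 2.5 mM tracer without starving the cells. Labeling is reportedly much weaker with low or no glucose, possibly because synthesis slows. The evidence is only qualitative, so if you want less glucose, first compare 0, 5 and 25 mM for 24 hours at constant tracer, checking labeled amount and fraction.

For GM3 and lactosylceramide, acquire singly charged precursors at both +6.02 and +12.04. Cells turn labeled UDP-galactose into UDP-glucose, so expect M+12 to hold over two thirds of the labeled product.

Harvest every line at 10, 24 and 36 hours. Sum the two labeled forms, normalize to internal standard and protein, and confirm that the controls accumulate label. Rescue is supported if labeled GM3 is low in the child's line and moves into the healthy range after correction at matched times. Describe this as restored relative incorporation.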